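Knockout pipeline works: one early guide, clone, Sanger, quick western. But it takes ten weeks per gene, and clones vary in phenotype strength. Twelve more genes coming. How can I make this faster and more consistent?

I'd stop cloning by default and phenotype edited pools. That takes about three weeks per batch and averages out the clonal differences that probably explain much of your variation. The other likely source is the single early guide, which can leave functional protein through reinitiation or exon skipping. A quick western can miss this, so treat any faint band in those clones as possibly real until you've compared it with a verified gene deletion.

Use three synthetic guides per gene, spaced within about 200 bases in a shared exon encoding an essential domain. Nucleofect them as RNP, starting with roughly 40 pmol Cas9 and 100 pmol total guide per 200,000 cells. Order all the guides, primers and antibodies now, pilot on a gene you've already knocked out, then run two batches of six with a safe-harbour cutting control.

Genotype on day three or four, ideally by amplicon sequencing, since multiple cuts complicate Sanger traces. Blot at day seven to ten against a parental dilution series, and proceed when protein is down by about 90%. Freeze early and assay promptly, because unedited cells can take over. Confirm hits with an independent guide set or cDNA rescue.

Clone only when a pool edits poorly or a few wild-type cells would mask the phenotype, as with secreted factors, and then compare at least three clones with three control clones. For genes needed for growth, inducible CRISPRi is usually the better route.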